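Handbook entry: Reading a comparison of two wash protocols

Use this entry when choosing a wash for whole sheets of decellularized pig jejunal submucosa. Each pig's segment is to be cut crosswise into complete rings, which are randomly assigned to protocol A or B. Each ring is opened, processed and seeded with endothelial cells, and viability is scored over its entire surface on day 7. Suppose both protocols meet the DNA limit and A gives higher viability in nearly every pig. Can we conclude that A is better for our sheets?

Yes, provided the ordinary paired analysis supports the difference. Comparisons on this tissue go wrong when treatments receive different parts of the circumference, as with two lengthwise strips. Smooth and wrinkled regions lie alongside each other, and endothelial cells can survive much better on the smooth one, so a tissue difference can pass for a treatment effect. Here every piece is a complete ring, scored whole. Both protocols get both regions, just as the finished sheets will.

1. Match each reading to its pig and assigned protocol. The comparison is made within animals so that variation between pigs does not obscure the effect of the wash.

2. Use the day-7 value for the entire piece. It measures the whole-sheet performance we need. Earlier readings should not decide the matter, because a day-1 ranking can reverse.

3. Average the rings for each protocol within each pig. Rings from one animal improve that animal's estimate, but they do not count as additional animals.

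4. Subtract B from A for every pig, and plot the differences. This shows whether the advantage is broadly shared or depends on one unusual animal.

5. Calculate the mean difference and its 95% confidence interval as mean ± t × s/√n. Here s is the standard deviation of the differences, n is the number of pigs, and t is the critical value for n − 1 degrees of freedom. No regional adjustment is needed, since both protocols received the full circumference.

6. Report the result as one-week viability on whole sheets, naming the cells used. That is what was sampled and measured.

7. Decide from the interval, since it shows how firmly the data favor either wash. If it includes zero, report that the comparison has not settled the choice. If it lies above zero, conclude that A gives better viability and adopt it for whole sheets.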